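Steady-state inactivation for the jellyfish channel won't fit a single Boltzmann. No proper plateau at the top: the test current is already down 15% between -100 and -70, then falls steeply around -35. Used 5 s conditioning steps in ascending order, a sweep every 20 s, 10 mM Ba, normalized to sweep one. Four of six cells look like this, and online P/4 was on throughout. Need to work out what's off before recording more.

My best bet is that the sloping top comes from the protocol. With ascending steps normalized to sweep one, any loss over time looks like inactivation. The fall around -35 is probably the real curve.

The candidates, likeliest first:

1. Rundown. This would explain the variation between cells. I should wait for a stable current, then put a short reference pulse before each conditioning step and normalize within each sweep.

2. Incomplete recovery. I have at most 15 s between conditioning steps, so slow inactivation could accumulate, especially if holding is positive to -100. If a minute at -100 restores the current, I need that holding potential and 45 to 60 s between sweeps.

3. P/4 error. Subpulses can distort the subtraction if they reach voltages where channels gate, and scaled copies of a 5 s step eat into the rest period. I'll turn it off and subtract leak offline.

4. A real second component. This is only worth fitting if the slope survives those controls.

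Before recording, I'll compare any matching test pulses from before and after the protocol in all six cells. Loss in the four odd cells but not the other two would point to drift. I'll also check access resistance, holding current and unsubtracted traces, if they were saved.

The quickest test on the next cell is to run the same timing with every conditioning step at -100. A similar 15% loss over the same number of sweeps means voltage isn't responsible. Recovery after a two minute rest then indicates accumulated inactivation, while no recovery usually indicates rundown. If the current stays flat, I'll alternate -100 and -70 with P/4 off, and a reversible 15% difference means real inactivation.

If rest doesn't help but currents are stable in calcium, I'll try 50 ms at -200 mV just before a repeated test step, watching the seal. That stops an uncommon barium-specific decay in some invertebrate channels, though it may not apply here.

For new curves, I'll shuffle the voltages, extend to -120 and repeat -100 every few sweeps. The existing cells can give a provisional midpoint from the steep part, but I won't report a double Boltzmann from them.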